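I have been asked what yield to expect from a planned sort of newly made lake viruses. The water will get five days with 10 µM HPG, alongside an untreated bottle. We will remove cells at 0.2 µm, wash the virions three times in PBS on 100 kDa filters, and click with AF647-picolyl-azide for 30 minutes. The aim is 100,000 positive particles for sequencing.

The obvious concern is that the lake's pH or salts will upset the reaction, but three washes will have replaced the water with PBS.

I am less comfortable that the yield depends on very faint objects crossing a threshold. When a population sits just beside the noise, a small shortfall in brightness can put much of it on the wrong side. The number collected then says as much about staining as about abundance.

Our faint objects are virions with few dye molecules apiece, and our threshold is the upper edge of the untreated control. I suspect that half an hour will give a thin tail of positives, and that we could wrongly call the lake unproductive. I can't put a number on it, since even among seawaters the short reaction is sometimes enough.

With coastal virions, a long click under argon in very dilute dye can increase signal and decrease background, and the DNA still amplifies for sequencing. I will make that our starting method, and check that it carries over to fresh water. I need argon-bubbled reagents, freshly mixed to give 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM each of aminoguanidine and sodium ascorbate, and 0.1 µM azide. Half of each concentrate, control included, will get six hours and half 30 minutes, tightly capped with little headspace, in the dark at room temperature. I will compare separation at fixed settings, and contig recovery at equal particle numbers and depth. Unless the short reaction clearly resolves the positives, we will use six hours.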